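In resting bone marrow of adult C57BL/6J mice, late precursors of group 2 innate lymphoid cells (ILC2s) carry little surface α4β7 (LPAM-1). The conventional α4β7⁺ progenitor gate in flow cytometry therefore undercounts them. It captures some, but the fraction lost isn't established.

Uncommitted innate lymphoid progenitors (ILCPs) are α4β7-high, whereas both early and late ILC2 precursors are α4β7-low. ILCPs that become ILC2s likely gain IL17RB while lowering α4β7, then lose PD-1, gain ST2 and finally lose IL18Rα. However, the cells called late precursors could include differentiated ILC2s lacking ST2.

Exclude ILC2s with ST2 rather than CD25, which misses roughly one in twenty ST2⁺ ILC2s. The following recipe is workable, though its overall yield and purity aren't established as better than alternatives.

1. Among live single cells, exclude those bearing the lineage markers CD3ε, CD4, CD5, CD8α, CD11b, CD11c, CD19, NK1.1, Gr-1, B220 or Ter119.
2. Select CD127⁺ CD135⁻ cells, recording α4β7 without gating on it.
3. Select ST2⁻ IL18Rα⁺ cells.
4. Collect PD-1⁻ IL17RB⁺ cells as late precursors. PD-1⁺ IL17RB⁻ cells are ILCPs, and double-positive cells are early precursors.

To check what an α4β7 gate would cost, stain marrow from a few mice. Establish background with controls that each omit one antibody, and confirm that ILCPs are α4β7-bright. If they aren't, troubleshoot the stain first. Then count late precursors with and without the α4β7 gate you would actually use. If many fall outside, leave it off. If few do, it costs little.

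To confirm ILC2 potential, culture sorted cells for five days on OP9-DL1 stromal cells. A workable ILCP protocol uses mitomycin C-treated stroma with IL-7 (20 ng/ml) and stem cell factor (50 ng/ml). Expect mostly CD25⁺ ICOS-high ILC2s from late precursors, and otherwise recheck the sort and culture. This doesn't prove exclusive commitment or distinguish precursors from existing ILC2s. A separately stained aliquot should lack T-bet and RORγt, which mark other innate lymphoid lineages.

The α4β7 drop isn't established in lung, other strains, mutants, very young or aged mice, or inflamed or transplanted marrow. In those settings, record α4β7 without gating on it, and recheck IL18Rα and ST2 before sorting.

Keep the α4β7⁺ gate for sorting marrow ILCPs or counting α-lymphoid progenitors, which it defines. For counting late precursors, leave it off unless your own check shows that it loses few.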